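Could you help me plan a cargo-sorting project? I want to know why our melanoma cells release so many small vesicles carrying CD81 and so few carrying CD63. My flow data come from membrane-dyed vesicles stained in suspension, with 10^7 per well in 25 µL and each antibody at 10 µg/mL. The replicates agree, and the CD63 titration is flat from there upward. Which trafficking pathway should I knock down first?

Before choosing a knockdown, check that CD63 really is scarce. Small staining reactions can undercount it roughly fourfold while sparing CD81, and a flat titration does not rule that out. Restain one preparation in 25 and 100 µL, keeping 10^7 vesicles and 10 µg/mL, and repeat both with 2.5 × 10^6 vesicles. Do this for each marker, comparing percentages against matched isotypes. Adopt conditions where extra volume, extra antibody and lower input no longer increase positivity. Pursue the trafficking explanation only if the gap between the markers survives.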